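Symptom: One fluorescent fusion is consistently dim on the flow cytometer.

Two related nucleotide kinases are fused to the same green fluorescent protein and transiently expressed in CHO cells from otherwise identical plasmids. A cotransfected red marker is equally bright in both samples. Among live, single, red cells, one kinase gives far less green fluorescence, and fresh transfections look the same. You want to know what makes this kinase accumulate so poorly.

First find out whether it stays dim in another backbone. A vector can hamper one coding sequence while barely hindering its relative, sometimes enough to explain nearly the entire difference. This happens before detection, so it affects cytometry just as it does blotting. The red marker checks delivery, and collecting more events only measures the same constructs more precisely.

1. Postpone degradation and translation assays. Reclone both fusions into a vector whose 5′ untranslated region differs, checking the actual sequence between promoter and start codon. Leave the fluorescent tags and Kozak sequences alone. Moving only the dim fusion is insufficient, since the bright one may also rise.
2. Run the four combinations on the same day, with two or more DNA preparations apiece. Hold gates and detector settings constant. Verify that dim samples clear autofluorescence and bright ones remain within the detector's linear range.
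3. Take the median green signal in the red gate and subtract that of cells given only the marker. For each backbone, compute R = dim fusion / bright fusion. Compare R over independent transfections, or test the kinase-by-vector interaction on log signals.
4. Read a changed R as vector dependence. With R near one, drop the claim that the kinase is inherently hard to express. If the gap survives, move on to transcript and turnover measurements.
5. If activity will be compared, use whichever constructs give equal measured protein. Subtract control cell activity and include a normally expressed, catalytically dead mutant.

Support for this effect comes from limited blotting evidence, which establishes neither its cause nor how common it is. The comparison above checks it in your system. If you cannot run it, identify the vector and cell line in your report and say that the difference may be specific to the constructs.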